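How can a score fall while the thing it measures improves? I've been reading about droplets on leaves, rated by final width over width before impact. Extra surfactant can trap air in a pipetted drop, enlarging the starting width. The rating may then sink even as more leaf gets wet.

Something similar happens when cells are made to break down a plentiful protein. More of its fragment appears on surface MHC molecules, but those molecules can multiply too, probably because fragments were scarce. Fragment per MHC undersells the response. Each time, the supposedly passive term has a response of its own.

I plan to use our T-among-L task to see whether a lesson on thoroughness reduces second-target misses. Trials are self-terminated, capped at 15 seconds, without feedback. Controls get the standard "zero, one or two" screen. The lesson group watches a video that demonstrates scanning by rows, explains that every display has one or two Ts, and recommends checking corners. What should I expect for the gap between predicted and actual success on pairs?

My supposedly passive term is the prediction from lone targets, and the video reaches it just as surfactant reaches starting width and degradation reaches MHC. A promised target makes people persevere to the first find, improving singles while leaving pairs about where they were. Those other references were divisors, whereas I subtract from mine, so its growth widens the gap. Even a helpful lesson could look useless or harmful. I can't predict the net result, since the scanning advice may also work.

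I'll cut the guarantee from the video, so that both groups believe a display may be empty. Both get identical wording about target numbers, some real blanks, and a Done button that works without a click. I'll plot lone-target accuracy and success on pairs separately by group. If only the lone-target rates move, I won't claim any change in finding second targets.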